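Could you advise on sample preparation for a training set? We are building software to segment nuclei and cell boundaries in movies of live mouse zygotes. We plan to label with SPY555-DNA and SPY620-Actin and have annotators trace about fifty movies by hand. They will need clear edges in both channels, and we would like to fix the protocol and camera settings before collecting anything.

Try taking off the zona pellucida before you fix either. Mouse zygotes stripped with acid Tyrode's are reported to stain much more brightly with your mix, so leaving it on could give annotators needlessly faint edges. Briefly strip about ten, rinse promptly in KSOM, and stain alongside intact siblings. Measure each channel above background at the same stage and unsaturated settings, as both dyes may not gain, and watch first cleavage. If they are plainly brighter and cleave just as well, collect your set zona-free, with exposures chosen on zona-free embryos to avoid saturation.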